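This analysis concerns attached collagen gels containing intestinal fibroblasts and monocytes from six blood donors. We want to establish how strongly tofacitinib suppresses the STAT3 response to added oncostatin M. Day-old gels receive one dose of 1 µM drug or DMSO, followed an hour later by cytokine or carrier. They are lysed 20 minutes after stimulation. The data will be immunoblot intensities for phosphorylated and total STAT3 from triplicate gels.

The analysis will use a standard paired comparison at the single dosing time. Addition time needs its own arms when these co-cultures are followed for days to a contraction endpoint, since an initial dose may miss signaling that develops later. Here we supply the stimulus ourselves and lyse the gels 80 minutes after adding drug. No later stage contributes to the measurement.

We will subtract local background from each band, confirm that exposures lie within the linear range, and divide phosphorylated by total STAT3. Triplicates will be averaged, with compared conditions run on the same blot.

For each donor, the induced signal will be the cytokine value minus its corresponding carrier value. Percent inhibition will equal 100 × (1 − induced signal with drug / induced signal with DMSO). A run will be valid only if oncostatin M clearly raises the signal in DMSO gels.

We will report every donor's inhibition, along with the mean and its 95% confidence interval. Conclusions will apply to acute STAT3 phosphorylation at this drug concentration.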